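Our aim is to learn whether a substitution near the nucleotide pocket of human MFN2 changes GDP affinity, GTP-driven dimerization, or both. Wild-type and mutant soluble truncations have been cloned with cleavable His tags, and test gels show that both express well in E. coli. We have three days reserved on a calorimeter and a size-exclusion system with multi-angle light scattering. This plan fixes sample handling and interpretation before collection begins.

The decisive choice is to purify both proteins in high salt without magnesium. MFN2 releases GDP slowly and stays paired after hydrolysis, so a routine preparation in 400 mM salt and 5 mM MgCl₂ is largely dimer carrying E. coli nucleotide. An apparent mutant effect could then reflect unequal carryover.

Keep everything at 4 °C and pH 7.5. Until gel filtration, include 2.5 mM β-mercaptoethanol and add no magnesium.

On day one, break the cells in 50 mM HEPES containing 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. Capture on Ni-NTA, wash in 20 mM HEPES with 1 M NaCl and 30 mM imidazole, and increase imidazole to 300 mM to elute. Add the tag protease and dialyze overnight into 20 mM HEPES with 800 mM NaCl.

On day two, remove the protease, return the sample to Ni-NTA in dialysis buffer, and collect it using wash buffer. Run gel filtration in 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂. Include 1 mM DTT except in material destined for calorimetry.

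Each batch must then pass two checks, since support for this procedure is limited to one human construct and its point mutants. Ion-pair reversed-phase HPLC of denatured protein, read at 254 nm, must detect neither GDP nor GTP. Light scattering must place untreated protein near 50 kDa. Mass alone would miss GDP-bound monomers. If nucleotide persists, try extending the high-salt wash and dialysis, then check again, as this fix is unproven.

Compare assembly after two hours at room temperature with 50 µM protein and 500 µM ligand. Wild type should dimerize with GTP or GDP·BeF₃⁻ and stay monomeric with GDP, GMPPNP or GTPγS.

Compare affinity by titrating 1–2 mM GDP into 80 µM protein. A fitted stoichiometry as low as about one-half will not disqualify a batch that HPLC shows to be empty.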